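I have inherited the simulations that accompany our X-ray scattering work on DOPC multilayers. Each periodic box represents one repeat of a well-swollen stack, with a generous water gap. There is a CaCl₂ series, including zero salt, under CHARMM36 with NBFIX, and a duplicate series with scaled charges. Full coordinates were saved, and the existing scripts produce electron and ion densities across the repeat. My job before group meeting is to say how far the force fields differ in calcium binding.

The natural move is to superimpose the calcium densities, but that could make very different models look equivalent. A peak in the headgroup region mixes ions gripping lipid oxygens with ions that keep their whole water shell. NBFIX shifts the balance toward the second group without necessarily moving the peak. I need a measure of touching.

So I will take all phosphate and ester carbonyl oxygens and calculate their radial distribution function with calcium, separately for each force field. The first minimum, around 0.325 nm, defines contact. I should try slightly larger and smaller values to see that the result holds.

Then comes the part that matters most. For each ion in each frame, I find the shortest periodic distance to those oxygens and score one if it is under the cutoff, however many lipids it holds. The mean total, divided by the lipids in both leaflets, is my binding number.

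Added salt is the wrong horizontal axis, since stronger binding drains the gap. I will use 55.5 M times the calcium-to-water number ratio at the centre of the gap, give each simulation one point, and overlay a measured isotherm if a suitable one exists. I expect NBFIX to lie well beneath charge scaling.

Two checks remain. I want to see ions come and go many times, because a plateau alone does not establish convergence. I also want the α and β headgroup C–H order parameters, S = ⟨3cos²θ − 1⟩/2, where θ is the bond's angle to the normal. Their departure from zero-salt values follows bound charge, and I can compare it with NMR at equal bulk concentration.

The densities still serve for scattering and total accumulation. Any future stacks containing phosphatidylserine will need carboxylate oxygens in the selection, and I cannot carry my expected ranking over to them.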